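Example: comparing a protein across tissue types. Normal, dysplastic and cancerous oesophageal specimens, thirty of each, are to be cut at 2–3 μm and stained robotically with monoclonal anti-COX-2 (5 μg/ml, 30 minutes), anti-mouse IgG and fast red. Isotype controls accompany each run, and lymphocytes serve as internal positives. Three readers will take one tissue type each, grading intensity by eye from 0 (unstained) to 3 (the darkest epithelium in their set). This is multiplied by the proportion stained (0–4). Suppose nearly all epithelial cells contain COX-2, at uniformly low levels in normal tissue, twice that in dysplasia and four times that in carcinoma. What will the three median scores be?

Suppose the final scores prove misleading although the isotype controls are clean and the lymphocytes stain. Those controls show that the staining worked, but cannot reveal how colour became a number.

Ordinary disagreement between readers might move a borderline slide by one grade, which alone would probably not erase a fourfold difference. Here, however, each reader sees only one tissue type and defines 3 as the darkest epithelium in that set. Uniformly pale normal epithelium is therefore close to its own maximum and earns a 3, provided it is visibly stained. Dysplasia and carcinoma each earn a 3 against their own darker maxima. This rescaling is built into the instructions and removes the whole difference between groups, even with perfect readers. The proportion score cannot restore it, because nearly all cells are positive and every group receives 4.

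The three medians will therefore most likely be 12, 12 and 12, falsely suggesting equal expression. An unusually dark specimen could pull its set's median down to 8, but that would reflect variation within the set. To recover the real gradient, all readers should grade a mixed, coded set against common reference slides, or fast red optical density should be measured on one scale.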